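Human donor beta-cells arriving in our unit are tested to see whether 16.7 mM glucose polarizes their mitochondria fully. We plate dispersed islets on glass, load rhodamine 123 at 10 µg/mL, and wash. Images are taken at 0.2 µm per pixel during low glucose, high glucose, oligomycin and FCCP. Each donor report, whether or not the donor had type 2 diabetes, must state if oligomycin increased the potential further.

The natural first move is to circle each cell and call any further decline a response. However, oligomycin may lower mitochondrial emission independently of hyperpolarization. That happens in insulinoma cells and needs checking in primary cells. Real responses also occur, notably in type 2 diabetes, so distinguish them as follows.

1. Generate a spatially high-pass-filtered series and its maximum projection over time. This maps everywhere mitochondria have been.
2. Place nuclear regions outside that map, so that they report only dye exchanging with the cytosol.
3. Extract background-corrected values from the unfiltered series and divide by the low-glucose mean. Filtering would erase the diffuse signal you need.
4. Require an increase after FCCP, to verify that each region responds.
5. Display nuclear, filtered mitochondrial and whole-cell curves together. Enter "further hyperpolarization" only when the nuclear curve declines, since the other two can decline through dimming alone.
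6. Enter "none detected" for level nuclei, which suggest a nearly maximal potential.
7. Use calibrated, nonquenching TMRM to compare magnitudes between donors, whose mitochondrial content and resting potentials may differ.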